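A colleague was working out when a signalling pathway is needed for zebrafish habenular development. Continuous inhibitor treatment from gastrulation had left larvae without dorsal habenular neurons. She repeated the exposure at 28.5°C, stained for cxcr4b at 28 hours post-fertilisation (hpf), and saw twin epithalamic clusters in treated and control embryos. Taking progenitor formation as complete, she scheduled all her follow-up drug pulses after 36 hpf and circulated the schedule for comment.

This schedule could miss the sensitive period and wrongly assign the pathway to differentiation. Her clusters are largely pineal projection neurons, which can persist without any habenular progenitors. Habenular cxcr4b has barely started at 28 hpf.

She should repeat the continuous exposure and read cxcr4b near 36 hpf, once controls are reliably positive. Using confocal sections with HuC/D and nuclear labels, she should exclude the pineal and assess each habenula, then check brn3a at 48 hpf. If both markers disappear, the progenitors are affected, and her pulses must cover earlier stages.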